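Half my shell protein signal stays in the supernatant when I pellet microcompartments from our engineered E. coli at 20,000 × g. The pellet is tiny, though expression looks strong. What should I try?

Try spinning harder first. A 20,000 × g spin pellets native-sized Pdu compartments but leaves many alpha-carboxysomes and small or empty shells behind. Respin the supernatant at 100,000 × g for an hour at 4 °C, then blot equal proportions of each fraction, including the initial debris pellet, where aggregated protein could explain your low yield.

If the signal now pellets, check for shells by negative-stain EM and adopt the harder spin, resuspending gently overnight in the cold.

If it stays soluble, it is probably unassembled protein. Reduce the inducer, express overnight at 18 to 25 °C, and check that the other shell proteins are made. Should that fail, compare gentle lysozyme lysis with your current method to test for breakage. Some soluble shell protein is normal even in good preps.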